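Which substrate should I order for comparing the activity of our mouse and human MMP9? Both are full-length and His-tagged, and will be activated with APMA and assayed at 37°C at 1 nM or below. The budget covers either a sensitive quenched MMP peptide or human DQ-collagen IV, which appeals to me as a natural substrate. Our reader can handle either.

Your comparison crosses species, and a substrate's textbook status doesn't guarantee that every version of the enzyme cuts it. Where one version doesn't, a working preparation is indistinguishable from a dead one.

Here the collagen would probably make your mouse enzyme look dead. At 1 nM, expect the human trace to climb while the mouse trace stays at blank level. The mouse result has only thin support and no known cause, but it reportedly occurs with enzyme that cleaves peptide and gelatin.

Order the peptide, because the two enzymes can't be assumed interchangeable on human collagen IV. Use it at 20 µM, beginning near 0.06 nM human and 0.15 nM mouse enzyme. Don't take those starting points as an activity ratio. Run dilutions to find where initial rates are proportional to concentration, and within that range compare (sample slope − blank slope) / enzyme concentration.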